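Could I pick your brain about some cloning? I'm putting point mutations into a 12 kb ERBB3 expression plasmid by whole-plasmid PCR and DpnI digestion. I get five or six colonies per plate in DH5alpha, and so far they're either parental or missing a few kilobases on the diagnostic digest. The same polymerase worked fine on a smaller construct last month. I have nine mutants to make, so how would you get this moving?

I'd stop amplifying the whole plasmid and swap a small cassette instead. At 12 kb, full-length product is scarce, so leftover template and deleted molecules account for most of your colonies.

Find unique restriction sites flanking each cluster of mutations, ideally 1 to 2 kb apart. Cut 3 to 5 µg of plasmid and gel-purify the backbone, avoiding UV. For each mutant, amplify two fragments that meet at the mutation, with 25 to 30 bp overlaps to each other and the backbone. Your existing primers may serve if they're complementary pairs. Assemble with HiFi or Gibson mix, using 100 ng backbone and a twofold to threefold molar excess of each insert, for an hour at 50°C. Ordering the nine cassettes as synthetic fragments is easier still. If there are no convenient sites, amplify the plasmid in three or four overlapping pieces, treat with DpnI and assemble those.

Transform commercial NEB Stable or Stbl3 cells and grow at 30°C, because the deletions could also be recombination, particularly in a viral vector with LTRs. Include a backbone-only plate and pick small colonies too, since deleted plasmids often grow faster. Digest your starting prep first to make sure it's intact.

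While you wait for reagents, run 5 µl of your current PCR on a gel. A missing 12 kb band or shorter products point to the PCR, whereas a clean band points to transformation or instability. For one more try, use Q5 or a similar enzyme with 5 to 10 ng template, 25 cycles and six to eight minutes of extension. Back-to-back primers followed by kinase, ligase and DpnI treatment work better at this size than fully overlapping ones.

Take two mutants through first, then batch the rest. Screen four colonies each by digest and get whole-plasmid sequencing on the keepers. If you have nothing in two weeks, outsource the set.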